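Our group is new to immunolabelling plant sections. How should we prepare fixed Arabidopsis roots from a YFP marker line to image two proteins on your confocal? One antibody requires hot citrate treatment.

I don't have a confocal, but this preparation suits any standard instrument. YFP may survive hot citrate, so keep both proteins out of its channel. Survival varies between labs and tissues, so check an unstained root section after heating, and recover the marker with an anti-GFP antibody if it is too faint.

1. Fix five-day-old seedlings in 4% paraformaldehyde in microtubule-stabilising buffer for one hour, starting with gentle vacuum.
2. Orient the roots in agarose so you don't lose them, dehydrate and embed in paraffin. Cut 8 micrometre sections and dry overnight on adhesive slides.
3. Dewax, rehydrate and heat in 10 mM citrate, pH 6, at 95 °C for 10 to 15 minutes. Cool slowly, and check that your other antibody tolerates this.
4. Block in 3% BSA for an hour. Apply primaries from different species, plus chicken anti-GFP if needed, overnight at 4 °C, starting around 1:200.
5. Wash and apply cross-adsorbed secondaries at 1:500 for two hours. Use Alexa Fluor 488 for YFP, so any surviving fluorescence shares its channel, and 568 and 647 for your proteins.
6. Wash, add DAPI, mount in antifade and scan sequentially at 40x or 63x, with the pinhole at one Airy unit.

Include wild-type and no-primary controls, because xylem walls autofluoresce. If you only need root tips, whole mounts with cell wall digestion avoid sectioning, though they are fragile when heated.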